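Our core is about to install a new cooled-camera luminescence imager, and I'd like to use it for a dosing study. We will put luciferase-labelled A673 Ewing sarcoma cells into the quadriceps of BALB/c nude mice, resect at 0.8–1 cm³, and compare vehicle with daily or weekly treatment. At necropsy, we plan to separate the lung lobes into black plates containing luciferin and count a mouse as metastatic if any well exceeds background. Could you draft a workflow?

Plan to score the lungs on stained sections until the new instrument has been validated against them. In BALB/c nudes whose intramuscular A673 tumors are resected, luminescence imaging misses microscopic lung metastases carried by roughly half of untreated mice. In athymic nudes, the metastases grow larger and are visible by their light in excised lungs.

Laboratories have had differing results, and whether your camera and plate format will do better is an open question. If they miss the same lesions, affected mice will be counted as clear, and both schedules could look no better than vehicle.

1. Confirm that the cells you will inject are luminescent.
2. Take about ten untreated mice through the full procedure, with the supplier and follow-up time intended for the study.
3. Image their lobes on the new instrument and record a call for each mouse.
4. Fix and section all the lobes, including dark ones that look normal. Stain with hematoxylin and eosin, and have them read without reference to the images.
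5. If dark lungs contain metastases, adopt histology as the primary endpoint. Stain those lesions for luciferase, and if it has been lost, relabel the cells before trying imaging again.
6. If the calls agree and several mice are positive, use the imager and spot-check dark lungs. Include both dosing arms, since a drug that shrinks lesions could push them below detection.
7. If a glowing lung has negative sections, or every section is negative, cut further levels. If both methods still find nothing in any mouse, revisit the model.
8. For a histological endpoint, take your own control incidence a, the treated incidence b you want to detect, and their mean m. For one comparison at 80% power and two-sided 5% significance, n ≈ [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)². A reduction from 50% to 25% needs about 58 mice per arm.

Book the pilot and its sectioning now, and order the main cohort once the slides are read.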